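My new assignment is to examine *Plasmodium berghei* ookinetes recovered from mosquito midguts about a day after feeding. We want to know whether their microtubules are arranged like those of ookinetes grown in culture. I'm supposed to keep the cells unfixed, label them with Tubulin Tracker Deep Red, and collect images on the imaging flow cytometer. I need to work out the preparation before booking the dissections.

A microtubule only shows up if dye can reach it, and in cultured 24-hour ookinetes the membrane largely prevents that. A short lysophosphatidylcholine (LysoPC) treatment gets this dye into some of them. My midgut material goes beyond that setting, and results aren't uniform across labs anyway. I'll therefore split both the midgut and cultured samples into treated and untreated portions, with directly stained 4-hour zygotes as my positive control. Otherwise I could mistake a difference in dye entry for a difference in cytoskeleton.

First I need enriched PBS, which is PBS plus 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. I'll break up clumps through a 26-gauge needle. The treated portions get 250 µg/mL L-α-lysophosphatidylcholine in that buffer for 2 minutes, followed by a wash in the same buffer. Everything then spends 45 minutes at room temperature in enriched PBS with Tubulin Tracker at 1:2000 and Cy3-conjugated anti-P25. For acquisition, I'll move the cells into Dulbecco's PBS without calcium or magnesium and pass them through 40 µm mesh.

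My gate has to rest on P25, since selecting on tubulin would throw away unlabeled parasites. I'll classify by shape afterward, keeping round forms, and count the share labeled in every tube.

If untreated ookinetes from both sources label, I can drop LysoPC. If labeling is poor even with treatment, I'll confirm that the zygotes stained, then try altering the concentration or exposure while keeping an eye on morphology. I can't count on treated cells surviving or gliding, so any motility work gets its own aliquot.

Brightness won't tell me which source has more microtubules, because it also reflects access. I'll compare arrangements in labeled cells, report the labeled fractions, and fix some of each preparation so that I can confirm any difference by immunofluorescence.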